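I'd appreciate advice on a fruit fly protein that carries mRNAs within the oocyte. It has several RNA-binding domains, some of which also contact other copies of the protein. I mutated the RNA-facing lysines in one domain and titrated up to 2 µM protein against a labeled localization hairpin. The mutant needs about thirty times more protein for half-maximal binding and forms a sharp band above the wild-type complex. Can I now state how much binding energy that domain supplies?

You first need the size of that complex. Disabling a domain can weaken binding while encouraging multimers, so your sharp, slower band may contain extra protein.

Run mutant and wild-type mixtures through gel filtration at concentrations below, near and above half-saturation, with separate hairpin and protein controls. Suspect multimerization if apparent mass keeps increasing, and settle ambiguous compositions by light scattering. Assign the domain RT ln(30) only if both complexes have the same stoichiometry. If they differ, report a thirtyfold change in apparent affinity together with the sizes.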